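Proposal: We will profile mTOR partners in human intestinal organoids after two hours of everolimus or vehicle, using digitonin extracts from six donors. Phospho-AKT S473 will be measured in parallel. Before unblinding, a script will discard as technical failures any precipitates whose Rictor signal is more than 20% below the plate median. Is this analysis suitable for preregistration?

Review: The exclusion rule treats an interaction as constant, presumably because the pathway it serves resists the drug. However, continued signaling gives no assurance that a complex will emerge from detergent in the usual yield. If treatment moves a quality marker, filtering on it removes real responses.

Your script could preferentially delete treated samples and so understate the drug's effect. Two hours of everolimus lowers both Rictor and Raptor recovery from mouse fibroblasts without lowering phospho-AKT. This is unexplained and would need testing in organoids, but it is enough to disqualify the filter.

Judge technical failure by captured mTOR instead. Register Rictor/mTOR and Raptor/mTOR as outcomes, each relative to the same donor's vehicle. State that low Rictor with normal phospho-AKT will be retained and checked by reciprocal IP.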